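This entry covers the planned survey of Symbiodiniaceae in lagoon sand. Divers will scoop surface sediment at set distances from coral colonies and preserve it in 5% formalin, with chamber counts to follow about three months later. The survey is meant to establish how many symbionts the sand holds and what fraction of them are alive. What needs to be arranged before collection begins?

Totals alone may waste information. After 10% formalin, trypan blue leaves symbionts fixed alive brown and colors already dead ones blue, but this weaker fixative and long storage need checking.

1. Halve healthy cells, killed cells, a 50:50 mixture and one fresh sediment sample, to cover known and real material.
2. Stain one set unfixed (0.16%, five minutes) for a baseline.
3. Stain the other identically after your fixation and storage, to reveal any change.
4. If controls separate and halves agree, report brown/(brown + blue). Otherwise, measure viability fresh and report only total or intact counts from preserved sand.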